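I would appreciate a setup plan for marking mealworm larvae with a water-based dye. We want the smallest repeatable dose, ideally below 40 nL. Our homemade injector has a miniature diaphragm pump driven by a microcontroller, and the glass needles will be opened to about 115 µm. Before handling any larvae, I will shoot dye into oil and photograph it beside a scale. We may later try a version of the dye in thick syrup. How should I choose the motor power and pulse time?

Begin with full motor power. For watery liquid and a tip of this size, the smallest repeatable drops come from maximum pressure and pulses of 10 ms or less, and they hold about 25 nL. Reducing power sounds like the way to deliver less, but it requires longer pulses for stable ejection and roughly doubles the minimum. That would put you over your 40 nL goal.

The figures are established for one pump design, so calibrate yours as follows.

1. Load the actual dye, and have the microcontroller power the pump at full drive for 10 ms.
2. Photograph replicate drops in oil with the scale in view. Calculate V = πd³/6 for round, unbroken drops only. A diameter of 363 µm corresponds to 25 nL.
3. Leave the power fixed and try shorter and longer pulses to locate both ends of the stable range. Very short pulses are unstable at any pressure. Longer ones may also become unstable at full drive, although the evidence for that is thin.
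4. Repeat at lower power with the same needle, and compare the smallest stable volumes and their scatter. Expect a standard deviation of about 15% of the volume at either setting.
5. Fit volume against duration within the stable range, choose your pulse, and confirm it with fresh drops. Recalibrate after changing the needle, liquid or pressure.

Report the result as a volume calibrated in oil, because you cannot count on the same amount entering a larva. The syrup version would need its own calibration. Thick syrup ejects reproducibly only at maximum pressure, and its minimum is about 70 nL, so stay with the watery dye for this target.

If full power gives the smaller stable drop, mark the larvae using its shortest stable pulse. Otherwise, take whichever setting meets your dose with less scatter.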